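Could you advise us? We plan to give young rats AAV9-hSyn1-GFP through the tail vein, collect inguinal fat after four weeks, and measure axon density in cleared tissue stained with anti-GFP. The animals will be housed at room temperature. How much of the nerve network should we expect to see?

You are predicting a tool's reach from its promoter's reputation. Reach varies between cell types, and those missed get overlooked. In flies, the repressor GAL80 can leave neurons unsilenced within its promoter's reported territory, probably because they make too little. Your escapers would be dark axons, making density read low.

You may see only a small part. In mouse inguinal fat, systemic AAV9-hSyn1 can miss tyrosine hydroxylase (TH)-positive and CGRP-positive axons, although most nerves contain synapsin, and anti-GFP doesn't rescue them. The cause is unknown and findings differ between labs, so for rats this is only a suspicion. Pilot hSyn1 beside EF1α, which in mice labels both classes with less background than CAG. Counterstain for TH and CGRP, and choose by the fraction of each labelled.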